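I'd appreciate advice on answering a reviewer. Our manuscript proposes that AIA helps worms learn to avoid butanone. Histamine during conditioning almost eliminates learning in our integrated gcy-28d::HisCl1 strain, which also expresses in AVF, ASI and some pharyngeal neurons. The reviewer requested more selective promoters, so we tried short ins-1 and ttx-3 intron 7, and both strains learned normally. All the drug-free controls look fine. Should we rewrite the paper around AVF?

Your defect appears only when AIA is silenced together with other neurons. That fits compensation, so the selective strains may be falsely reassuring. Before rewriting, knock down HisCl1 within your integrated strain, using equal concentrations of sense and antisense plasmids. Drive them with long ins-1 to spare AIA and, separately, unc-4 to spare AVF. Check selectivity by targeting a coexpressed GFP, since ins-1 may also reach ASI. If sparing AIA brings back learning on histamine, tell the reviewer that the defect reflects a circuit that includes AIA.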